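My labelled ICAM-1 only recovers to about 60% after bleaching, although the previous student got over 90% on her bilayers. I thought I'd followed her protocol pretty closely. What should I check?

My first suspect is ICAM-1 sticking to defects in the bilayer. The quickest test is to bleach a lipid dye in the same preparation, ideally before and after adding protein.

- If the lipid also recovers poorly, fix the glass or vesicles. Use freshly cleaned coverslips and fresh, small vesicles, and never let the surface meet air during washes.
- If the lipid recovers above 90%, small defects can still trap protein. Block with casein or BSA for 30 minutes before loading.
- If you see bright specks, suspect aggregated or overlabelled protein. Spin a fresh aliquot at about 20,000 g for 10 minutes and aim for roughly one dye per protein.
- If recovery improves with a fivefold lower loading, you were probably crowding the surface, so use less protein or anchor lipid.
- If the curve is still rising at the end, record for longer. Match her spot size and correct for bleaching during imaging.

For His-tagged ICAM-1 on nickel lipid, wash with about 250 mM imidazole. Properly anchored protein comes off, while whatever remains is stuck nonspecifically.

Should none of that settle it, open fresh lipids and try another protein batch, changing one at a time. Ask her how she actually cleaned the glass, too, because those details often go unwritten.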